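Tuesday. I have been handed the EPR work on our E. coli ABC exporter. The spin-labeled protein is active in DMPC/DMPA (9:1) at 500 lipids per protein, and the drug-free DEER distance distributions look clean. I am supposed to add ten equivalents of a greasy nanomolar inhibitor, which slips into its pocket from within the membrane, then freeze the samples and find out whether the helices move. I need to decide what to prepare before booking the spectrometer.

What would I conclude if the distances stayed the same? I could not distinguish binding without movement from an empty pocket. Good activity tells me nothing about whether the drug can get through these short, saturated lipids. Such a compound can need around 30 times the dose that works in a native-like bilayer, so my working expectation is that ten equivalents will do very little.

The most useful thing I can do is make a second reconstitution in POPE/POPG (4:1), also at 500 lipids per protein. I will measure ATPase activity in both at 1, 3, 10, 30, 100 and 300 equivalents, since stopping at 100 could miss the response. Every tube gets one hour at room temperature, and each series gets normalized to its own solvent control.

Could I simply add more drug to the old preparation? The maximum membrane mole fraction is R/(R + L), with R drugs and L lipids per protein. Ten equivalents gives 10/510, or about 2%, whereas 300 gives 300/800, or about 38%. At that loading I might be measuring aggregation or a disrupted bilayer. I would rather change lipids.

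If the potencies differ, I will make protein-free vesicles of each mixture in heavy water, with one drug per five lipids, and request proton magic-angle-spinning NOESY at mixing times of 50 to 400 ms. Weaker cross peaks between drug and acyl chains would support poorer penetration, though mobility also affects them. That explanation is unproven, and the size of the shift may not carry over to our protein. My swap also changes headgroups, chain length and saturation together, so it cannot identify which matters.

For DEER, I will use whichever mixture allows low-dose inhibition, at the verified ratio. First I must check that basal activity and the label spectra survive the switch. I also need a fresh drug-free distribution, since lipids alone might shift the distances.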